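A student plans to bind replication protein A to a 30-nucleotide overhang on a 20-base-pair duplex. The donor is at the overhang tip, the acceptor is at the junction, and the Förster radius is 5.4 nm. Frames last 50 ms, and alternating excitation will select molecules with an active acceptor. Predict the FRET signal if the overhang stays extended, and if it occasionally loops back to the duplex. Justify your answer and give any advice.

A bleached acceptor could mimic extension, but alternating excitation removes those molecules.

The harder problem is that a three-dimensional arrangement is being reduced to one separation. Different arrangements can share that separation, and a signal that fades with the sixth power of distance makes all sufficiently large separations look alike. Distinct models can therefore predict nearly the same observation.

An extended overhang should give steady, low FRET. A looping one should give high spikes if its tip lands near the junction, but weak or unnoticed ones if it lands farther down the duplex or on the far face. At this Förster radius, moving from about 3.7 to 5.8 nm lowers efficiency from 0.9 to 0.4. The student might thus accept extension when looping is present. Whether replication protein A actually behaves this way cannot be deduced from the design.

Low tip-to-junction FRET is consequently compatible with both models, and the student should compare acceptor positions. The donor should stay at the tip, with acceptors at the junction and about four and eight base pairs inside. Each construct requires bare and bound baselines, followed by inspection of hundreds of traces under the same conditions. A loop landing near an internal site should produce taller spikes on that construct. The student should check that these are independent of free protein concentration, and use the highest-reading position as a rough guide to where the tip approaches.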